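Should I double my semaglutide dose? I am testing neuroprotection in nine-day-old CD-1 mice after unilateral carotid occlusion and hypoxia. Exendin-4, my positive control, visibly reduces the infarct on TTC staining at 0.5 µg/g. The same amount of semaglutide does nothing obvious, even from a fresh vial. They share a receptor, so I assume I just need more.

You may well need less. After hypoxia-ischaemia, pups can develop fast, prolonged and sometimes fatal hypoglycaemia on a semaglutide dose that is tolerable for exendin-4. Since low glucose enlarges the injury, doubling could bury any benefit further.

Put a glucometer to work first. Sample injured animals on each drug and vehicle before treatment, then after 30 minutes, 2 hours and 24 hours. Compare mortality too, and show survivors separately if you count deaths as maximal infarcts.

If sugar is low, give 2 mg/g glucose by mouth and remeasure to decide on further doses. Explore single semaglutide injections between about 0.1 and 0.5 µg/g, seeking protection with normal glucose and no excess mortality. Include vehicle, your current dose and a reduced dose, all with and without supplementation. If glucose lets your current dose beat vehicle plus glucose, masking is likely. Check for cooling after return to the dam, which could overstate the benefit.

These doses have little evidence behind them and may shift with age or strain. If your readings are normal, look into exposure, timing and power.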